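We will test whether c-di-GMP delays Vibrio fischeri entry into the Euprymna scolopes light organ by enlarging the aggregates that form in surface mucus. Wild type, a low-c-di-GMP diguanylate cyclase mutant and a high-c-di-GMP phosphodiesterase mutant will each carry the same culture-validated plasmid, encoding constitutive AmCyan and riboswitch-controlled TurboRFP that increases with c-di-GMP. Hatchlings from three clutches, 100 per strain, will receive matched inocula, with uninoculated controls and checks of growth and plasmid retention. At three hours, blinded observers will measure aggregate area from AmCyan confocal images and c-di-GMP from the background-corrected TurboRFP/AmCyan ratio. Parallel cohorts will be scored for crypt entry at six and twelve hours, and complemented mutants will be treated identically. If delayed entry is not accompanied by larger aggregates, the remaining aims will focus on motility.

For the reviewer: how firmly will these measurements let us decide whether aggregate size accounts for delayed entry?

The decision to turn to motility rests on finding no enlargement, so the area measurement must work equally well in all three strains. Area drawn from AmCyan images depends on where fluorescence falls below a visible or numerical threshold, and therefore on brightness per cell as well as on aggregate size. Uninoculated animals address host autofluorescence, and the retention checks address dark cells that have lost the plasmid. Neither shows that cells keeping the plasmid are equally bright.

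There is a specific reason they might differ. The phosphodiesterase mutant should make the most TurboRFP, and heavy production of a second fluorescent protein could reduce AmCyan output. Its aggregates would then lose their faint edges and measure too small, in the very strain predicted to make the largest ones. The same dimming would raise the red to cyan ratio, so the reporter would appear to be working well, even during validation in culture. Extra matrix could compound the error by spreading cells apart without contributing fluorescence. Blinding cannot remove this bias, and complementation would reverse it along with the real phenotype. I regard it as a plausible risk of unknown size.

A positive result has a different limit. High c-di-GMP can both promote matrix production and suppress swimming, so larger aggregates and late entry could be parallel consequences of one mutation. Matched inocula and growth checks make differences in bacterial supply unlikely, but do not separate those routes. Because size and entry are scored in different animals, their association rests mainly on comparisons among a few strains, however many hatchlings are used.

Before trusting a negative result, though, I must ask whether the reporter could change the aggregates themselves. A protein load heavy enough to dim AmCyan might also impair matrix production or adhesion, and it would fall hardest on the phosphodiesterase mutant. Its aggregates could then really be smaller because it carries the sensor, and no improvement in imaging would recover their normal size. Growth and validation in culture do not test aggregation in mucus. The applicants could therefore see delayed entry without enlargement and abandon a correct hypothesis.

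As designed, the measurements cannot firmly exclude aggregate size. I would ask them to measure area and entry in separate squid, using each strain marked only with constitutive GFP, which also removes the concern about unequal dimming. They should trust the TurboRFP ratio only in strains whose aggregates match that reference in size and compactness, checking the phosphodiesterase mutant first. Any turn to motility should rest on the GFP animals.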